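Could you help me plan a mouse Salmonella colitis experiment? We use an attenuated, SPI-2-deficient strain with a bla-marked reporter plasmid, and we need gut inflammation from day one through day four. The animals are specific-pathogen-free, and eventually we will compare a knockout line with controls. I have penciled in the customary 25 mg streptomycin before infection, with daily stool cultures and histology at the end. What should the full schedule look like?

The most important change is to pretreat with ampicillin in place of streptomycin. It is tempting to assume that intact SPI-1 ensures early colitis, but after streptomycin a SPI-2 mutant can colonize densely while inflammation is minimal on day one and builds only slowly. The two drugs leave different gut communities, and day-one fecal lipocalin-2 can be around a hundred times higher after ampicillin.

1. Confirm that your existing strain is ampicillin-resistant. The bla marker should ensure this, but residual drug could suppress a sensitive inoculum.
2. Set up a small pilot in your own colony with the actual reporter strain, since plasmids can affect virulence. The evidence for this regimen comes from small groups at one institution, so your effect may differ in size.
3. Give each mouse 20 mg ampicillin sodium salt in 50 µL sterile water, once, by oral gavage.
4. Collect feces just before infection. Lipocalin-2 should be low or undetectable.
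5. Infect orally with 5 × 10^7 CFU, 24 hours after the antibiotic.
6. Measure both colonization and inflammation on day one. Expect about 10^9 CFU/g feces and lipocalin-2 well above 200 ng/g, and confirm with cecal histology in a subset.
7. Follow the remaining mice through day four under your approved welfare monitoring, and repeat those measurements. If counts are high but inflammation is low, question the pretreatment before concluding anything about the host or strain.
8. Use littermates and identical pretreatment for the knockout comparison. Otherwise, microbiota differences between colonies can pass for genotype effects.

Keep any older streptomycin results separate, because the regimens are not directly comparable. If you later use wild-type Salmonella at later endpoints, streptomycin may suffice. A control strain lacking both secretion systems should cause little inflammation with either drug.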